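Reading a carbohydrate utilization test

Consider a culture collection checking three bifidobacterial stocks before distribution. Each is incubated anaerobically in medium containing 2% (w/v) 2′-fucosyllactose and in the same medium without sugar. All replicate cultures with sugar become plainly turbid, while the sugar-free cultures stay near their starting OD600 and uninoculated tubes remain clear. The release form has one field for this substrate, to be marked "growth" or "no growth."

Compare each stock's blank-corrected OD with that of its no-sugar control. All three clearly exceed their controls, so mark "growth" and record the test concentration.

The choice of concentration needs more attention when final OD is used to grade strains as weak, moderate or strong. Yield can decline at high oligosaccharide levels, so such grading calls for a series reaching well below 2%. This form, however, asks only whether growth occurs. A higher yield at another concentration would leave every answer unchanged, and the standard test is sufficient.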